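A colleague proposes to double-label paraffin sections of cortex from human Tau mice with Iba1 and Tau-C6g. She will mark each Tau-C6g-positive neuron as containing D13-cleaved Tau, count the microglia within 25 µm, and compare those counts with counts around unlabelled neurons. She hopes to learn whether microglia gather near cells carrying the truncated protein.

Review: Every count depends on those neurons really containing the fragment. Yet Tau-C6g labels paraffin brain sections from wild-type mice too, where, going by reports, Tau offers it no epitope. She needs unstained wild-type cortex from the same run, plus loss of labelling when the antibody is preadsorbed with Caspase-6-digested Tau but not with uncut Tau. A bandless cortical blot would leave the matter open, as success with digested recombinant protein has yet to be extended to brain. Postpone the microglial counts until both checks succeed, and replace the marker if either fails.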